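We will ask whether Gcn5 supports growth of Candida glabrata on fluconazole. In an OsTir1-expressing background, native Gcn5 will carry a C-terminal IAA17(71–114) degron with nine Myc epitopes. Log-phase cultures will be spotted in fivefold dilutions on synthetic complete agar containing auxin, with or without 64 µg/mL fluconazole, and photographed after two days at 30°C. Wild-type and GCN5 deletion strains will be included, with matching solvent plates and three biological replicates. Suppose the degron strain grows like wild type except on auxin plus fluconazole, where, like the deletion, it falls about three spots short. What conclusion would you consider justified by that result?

Your Gcn5 is made from its native locus, so the whole pool carries the degron and Myc epitopes before it ever meets auxin. That sizeable tag could impair its activity or assembly into SAGA. To explain a three-spot loss, however, the impairment would also have to show on fluconazole with solvent alone, where your strain grows like wild type. That rules out both the tag and auxin-independent degradation as the main cause.

Once the cells are spotted, auxin enters and OsTir1 directs Gcn5 to the proteasome. Some protein will persist initially, and some may escape altogether, but that would weaken the phenotype. Matching the deletion suggests that too little remains to support normal growth on the drug. Degradation might also take associated subunits along, but the deletion shows that losing Gcn5 is enough to produce a defect this large.

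At the final step, visible growth could suffer because auxin itself adds to fluconazole stress. Your wild type experiences the same combination, though, and the deletion on solvent plates shows the effect of losing Gcn5 without auxin. Normal growth of the degron strain on auxin alone also argues against general sickness.

You would be justified in concluding that Gcn5 supports C. glabrata growth on 64 µg/mL fluconazole under these conditions, while being largely dispensable without the drug, with induced depletion reproducing the deletion. Three fivefold steps correspond to roughly a 125-fold shift in the spotting endpoint. That is a semiquantitative growth defect, and does not measure killing or a fold change in MIC.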